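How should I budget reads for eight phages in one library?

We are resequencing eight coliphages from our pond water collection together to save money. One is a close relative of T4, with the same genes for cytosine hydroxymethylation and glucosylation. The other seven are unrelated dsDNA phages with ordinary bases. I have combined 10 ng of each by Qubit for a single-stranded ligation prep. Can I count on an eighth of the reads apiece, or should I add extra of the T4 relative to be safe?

Don't top it up, because you have probably added about 30 ng already. Qubit seems to underestimate DNA with T4's sugar-bearing cytosines by about a factor of three, and your prep converts that DNA quite well. Such a genome tends to collect two to three and a half times the share you intended. The drastic dropout people worry about belongs to multiple displacement amplification.

To budget, multiply each Qubit mass by a factor k and divide by the sum of the products. Start with 3 for the T4 relative and 1 for the rest. It then gets 30/(30 + 70), or 30%, and each other phage gets 10% instead of 12.5%. Order about a quarter more reads to preserve the coverage you planned for those seven.

Support for the factor is thin outside T4, and a modest library penalty could pull the 30% down. Check by measuring stocks free of RNA and nucleotides by both absorbance and Qubit. Your isolate's absorbance-to-Qubit ratio, divided by the typical ratio of the other seven, is the k to use.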